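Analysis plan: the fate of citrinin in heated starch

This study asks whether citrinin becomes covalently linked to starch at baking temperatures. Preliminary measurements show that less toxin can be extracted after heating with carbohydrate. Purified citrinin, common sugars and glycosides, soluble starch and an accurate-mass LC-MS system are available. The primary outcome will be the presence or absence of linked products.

A quick experiment could wrongly report no binding in two ways. The customary surrogate, methyl glucoside, can degrade citrinin without producing detectable conjugates, and a search for intact esters targets barely visible products.

We will therefore heat triplicate dried mixtures of 100 mg starch and 200 µg citrinin for 60 minutes at 140 °C, with each component also heated separately. Residues will be digested with heat-stable α-amylase (100 µL plus 2 mL water, 95 °C, 30 minutes) and clarified with acetonitrile.

The primary target will be [M+H]⁺ 369.1544, the glucose conjugate formed by losing water and carbon dioxide. Secondary targets will be 351.1438, 531.2072 and, tentatively, 693.2600. A feature will qualify if its mass error is within 5 ppm, it elutes before citrinin, it exceeds the starch digest blank more than twofold, and the citrinin control lacks it.

Because prior evidence is sparse, we will check for fragment 207.102 and run a heated citrinin–glucose positive control. Amounts calibrated against citrinin will be reported as semiquantitative and probably low, with no inference about toxicity.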